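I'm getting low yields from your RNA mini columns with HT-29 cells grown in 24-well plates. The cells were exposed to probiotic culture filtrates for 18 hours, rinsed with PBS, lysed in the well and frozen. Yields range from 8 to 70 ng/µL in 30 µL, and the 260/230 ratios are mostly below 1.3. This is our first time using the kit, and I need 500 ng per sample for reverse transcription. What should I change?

The likeliest problem is incomplete lysis, with guanidine carryover lowering the 260/230. Remove all PBS, add the recommended lysis volume (typically 350 µL, with reducing agent if specified), scrape, and homogenise through a 21-gauge needle. Fully dissolve frozen lysates before adding ethanol.

Check that ethanol was added to the wash concentrate, repeat the final wash, and spin dry for two minutes. Leave 30 µL of water on the membrane for two minutes, spin, then reapply the eluate.

If low yields follow particular filtrates, check for cell loss before rinsing, then neutralise or dilute those filtrates, or pool two wells.

Samples above 17 ng/µL already contain 500 ng, although a 10 µL input requires 50 ng/µL. Using 200 ng throughout usually suffices for qPCR, and low 260/230 alone rarely prevents it.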